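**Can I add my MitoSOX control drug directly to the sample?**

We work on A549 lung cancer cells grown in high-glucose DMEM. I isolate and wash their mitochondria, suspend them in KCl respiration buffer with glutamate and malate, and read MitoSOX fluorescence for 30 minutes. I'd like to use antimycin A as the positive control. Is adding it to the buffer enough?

**Best answer:** Direct addition is the standard approach, and its weakness appears in intact glycolytic cells. There, glucose can mask the response to hours of rotenone plus antimycin, so treatment may need glucose-free medium, though labs disagree on this.

Your washed mitochondria have neither glucose nor the cytosolic pathways that use it, so go ahead as planned. Add about 1 µM antimycin A to the buffer, where glutamate and malate will supply electrons. Check that fluorescence climbs faster than with solvent alone, and include a blank without mitochondria.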